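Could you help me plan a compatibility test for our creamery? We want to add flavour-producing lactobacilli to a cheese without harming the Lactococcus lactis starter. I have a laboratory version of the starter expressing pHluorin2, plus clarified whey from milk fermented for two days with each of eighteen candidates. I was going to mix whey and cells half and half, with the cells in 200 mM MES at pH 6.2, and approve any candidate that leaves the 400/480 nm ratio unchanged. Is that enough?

An unchanged ratio would not yet clear a candidate. Your whey probably carries plenty of lactic acid, which can suppress the reporter's two excitation peaks even with that much MES. You could then approve a harmful strain or reject a harmless one.

1. Most importantly, raise every whey to pH 6.2 with NaOH.
2. Incubate it 1:1 with cells for 30 minutes. Include pH-matched unfermented, producer and non-producer wheys, and a treatment verified to permeabilize your starter completely. Some lactococci resist nisin.
3. Excite at 400, 440 and 480 nm, detecting at 520 nm. Accept a well only if the middle reading is below the average of the outer two. Check the pH of any failures and rerun them.
4. Scale accepted ratios from 0% for permeabilized cells to 100% for unfermented whey. Flag candidates at 50% or lower, and confirm with fresh, adjusted whey.
5. Check starter growth before approval, since some inhibitors spare membranes.

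The peak loss is known from a Listeria sensor, so compare full spectra in raw and adjusted whey to see how your starter behaves.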